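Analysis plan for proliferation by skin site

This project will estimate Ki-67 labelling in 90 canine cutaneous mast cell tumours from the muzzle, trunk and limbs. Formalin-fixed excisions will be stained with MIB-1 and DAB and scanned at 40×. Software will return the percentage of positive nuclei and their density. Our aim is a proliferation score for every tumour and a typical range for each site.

Brown nuclei in these sections do not all belong to tumour cells. Some reactive stromal cells label, and granulocytes that stain are typically weak. Both planned measures can therefore run high.

Regions will exclude ulcers, adnexa, larger vessels and lymphoid follicles. Inflammatory cells will be recorded as under 1%, 1–10% or over 10% (marked) relative to tumour cells. Mean DAB in nuclear centres (0 darkest, 255 lightest) will initially define strong as below 70, moderate as 70–120, weak as 120–170 and negative as above 170.

Ahead of batch scoring, a pathologist will identify about 100 positive detections from a few inflamed slides and note their classes. A sample consisting almost wholly of tumour cells will leave our measures unchanged. If other cells are plentiful but scarce in the strong class, we will try strong nuclei per mm² as a supplement. If they are common in that class, or unidentifiable, we will try KIT/Ki-67 double labelling.

Scores not restricted to mast cells will be labelled unreliable wherever inflammation is marked or reactive stroma abundant. Site ranges will be given both including and excluding marked cases.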